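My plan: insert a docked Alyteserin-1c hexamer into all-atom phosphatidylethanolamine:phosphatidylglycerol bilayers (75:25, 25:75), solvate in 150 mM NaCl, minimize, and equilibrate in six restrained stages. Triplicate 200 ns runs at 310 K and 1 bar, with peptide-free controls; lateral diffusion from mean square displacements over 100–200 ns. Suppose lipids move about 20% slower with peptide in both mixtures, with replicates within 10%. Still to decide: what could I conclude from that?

The comparison is with peptide-free bilayers of matching composition, so the slowdown can be attributed to the inserted hexamer. Could it just be the membrane still recovering from insertion? That would need packing defects or area changes to persist through much of the analysis window. Chains and local packing generally relax within nanoseconds to tens of nanoseconds, and I will have six equilibration stages plus 100 discarded nanoseconds behind me. At roughly 5–10 µm²/s, a lipid travels about 1.5–2 nm in that time, enough to change neighbours and fill gaps. Slower sorting of phosphatidylglycerol around the cationic peptide may continue, but that should mainly adjust which lipids are held back, without removing the slowdown. The effect is also about twice the replicate spread and appears in both mixtures.

I could therefore conclude that the inserted hexamer reduces average lateral lipid mobility by about a fifth at this simulated peptide-to-lipid ratio, consistent with obstruction and lipid binding, with no detectable difference in that effect between 25% and 75% phosphatidylglycerol.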